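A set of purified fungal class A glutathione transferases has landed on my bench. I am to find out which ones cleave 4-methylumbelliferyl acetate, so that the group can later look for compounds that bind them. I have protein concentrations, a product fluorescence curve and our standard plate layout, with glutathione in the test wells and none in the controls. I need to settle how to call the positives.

Demanding glutathione dependence would give me too few positives. These proteins can slowly cleave the ester alone, and glutathione quickens some while pushing others below detection. I will therefore run 2 µM enzyme with 200 µM ester for an hour at both zero and 5 mM glutathione. Each condition gets its own enzyme-free blank, and an initial slope clearly above that blank in either one counts. After checking a mock purification for contaminating esterase, I will look for binders by their inhibition of the reaction without glutathione.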